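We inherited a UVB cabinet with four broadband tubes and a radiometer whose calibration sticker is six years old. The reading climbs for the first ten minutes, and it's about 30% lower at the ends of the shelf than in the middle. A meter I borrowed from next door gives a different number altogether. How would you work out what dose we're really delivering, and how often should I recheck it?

I'd trust neither meter until one is calibrated for your tubes. Warm-up drift and dimmer ends are normal, and meters often disagree because their spectral responses differ.

1. Have yours calibrated against your lamp type, or borrow a calibrated spectroradiometer, which also reveals UVC that needs filtering.
2. Wearing UV protection, warm up for 15 minutes or until readings stabilize.
3. Map the shelf at sample height, through any lid or filter. Use the area within 10% of the center, and rotate positions.
4. Divide the dose in mJ/cm² by irradiance in mW/cm² to get seconds. For example, 100 at 0.5 takes 200 seconds.

Check one marked spot every session, remap quarterly and after tube changes, and recalibrate annually. Take a reading before sending the meter off, so you can approximately correct recent doses.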